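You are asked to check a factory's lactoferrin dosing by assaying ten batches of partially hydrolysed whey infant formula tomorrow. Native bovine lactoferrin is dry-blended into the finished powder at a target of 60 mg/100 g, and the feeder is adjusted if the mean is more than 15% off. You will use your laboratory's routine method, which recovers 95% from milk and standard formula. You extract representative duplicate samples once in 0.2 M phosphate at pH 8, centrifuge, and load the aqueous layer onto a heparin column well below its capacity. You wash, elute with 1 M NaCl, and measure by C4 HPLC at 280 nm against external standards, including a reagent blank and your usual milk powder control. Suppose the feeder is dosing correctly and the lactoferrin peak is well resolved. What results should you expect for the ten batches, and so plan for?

At my usual recovery, correct dosing would read 57 mg/100 g. The lower action limit is 51, so an extra loss of little more than a tenth would condemn a good feeder. Dry blending can be patchy, but representative duplicates across ten batches should average that out. The lactoferrin also goes in after hydrolysis and drying, so neither step can have damaged it.

Whey peptides might compete for heparin, but the column has ample spare capacity and lactoferrin binds strongly. With a resolved peak, their absorbance matters little. However, those peptides were made by adding a protease, which is normally inactivated by heat and left in the product. Is all of it dead? A surviving trace would do almost nothing in dry powder. Once I add phosphate at pH 8, though, it has water, intact lactoferrin and a pH near the optimum for trypsin and many bacterial proteases.

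Digestion could then continue through extraction, centrifugation and the wait for the column. Fragments would either wash through the heparin or mostly run elsewhere on C4, leaving a clean but smaller peak. My standards, blank and milk control would all pass, because none contains the hydrolysate, and duplicates handled together could agree closely. If recovery fell to 70%, I would report 42, and the factory would correct its feeder to a true dose of about 86.

I therefore plan for low results, possibly beyond the action limit, varying with hydrolysate lot and time in solution, although laboratories report mixed recoveries from this kind of formula. I am much surer of the direction than the size, since thorough inactivation could leave the results near 57, and my validation on other products cannot tell me which applies.

Tomorrow I will spike a portion of each batch with native lactoferrin as I wet it, and also load one batch's extract both promptly and after a deliberate hold. Poor spike recovery would reveal loss in this matrix, and a decline with time would point to digestion. A low mean will justify adjusting the feeder only if both checks pass.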